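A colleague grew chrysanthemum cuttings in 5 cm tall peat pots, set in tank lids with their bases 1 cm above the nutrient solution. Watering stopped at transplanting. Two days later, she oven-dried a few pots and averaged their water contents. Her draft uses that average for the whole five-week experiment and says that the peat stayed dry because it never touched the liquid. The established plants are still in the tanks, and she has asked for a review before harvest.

The early average cannot describe all five weeks. Once roots reach the solution, surface tension can pull them together, and the channels between them carry liquid upward. A bundle of only three can keep a pot above 70% water by volume. Peat that was dry on day two may now be nearly saturated, while a neighbouring pot without a bundle remains dry.

The lift is ample. Rise in a wettable channel is about h = 15/r, with both in millimetres, so a 0.5 mm radius gives 30 mm, three times her gap. Connected peat approaches a suction of only 0.1 kPa per centimetre above the solution, provided supply keeps up with losses.

She should revise the work as follows.

1. Confirm the gap and pot height, and examine the roots where they hang. Lifting them can create bundles.
2. Score each pot as having no roots in solution, separate roots, or an unbroken wet bundle.
3. Provisionally treat unconnected pots as drying, perhaps below 30%, and bundled pots as around 70% or wetter. Assign nothing to those with separate roots until they are measured.
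4. Oven-dry samples from every class. Percent water is 100 × grams lost / pot volume in cubic centimetres. Next time, sample by class both early and after establishment.
5. Replace the single average with each class's frequency and moisture, stating whether roots formed a capillary connection.
6. Tease apart the bundles beneath a few pots and see whether these dry relative to untouched ones.

She should also compare plant weights by class, since sodden peat holds little air, although any growth difference could also reflect compaction. The guide percentages have thin support and do not establish that every pot eventually gets wet, so her own measurements should go in the paper.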